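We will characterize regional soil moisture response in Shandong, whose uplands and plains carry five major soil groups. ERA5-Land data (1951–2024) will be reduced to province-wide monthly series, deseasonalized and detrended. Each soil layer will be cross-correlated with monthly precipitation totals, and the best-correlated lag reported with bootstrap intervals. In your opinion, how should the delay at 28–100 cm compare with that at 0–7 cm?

The delay should be longer at 28–100 cm. I would expect the 0–7 cm layer to correlate best with precipitation in the same month, and the 28–100 cm layer to peak roughly one month later, possibly two, with a broader and probably lower peak.

The surface layer holds little water, wets within hours of rain and dries over days to weeks, so most of its response falls within one monthly time step. The deeper layer is about ten times thicker and gains water mainly after the soil above has wetted. It then retains that anomaly for weeks to months while roots and drainage remove it. Rain late in one month therefore contributes more to the following month's deep average. Removing the seasonal cycle and trend keeps the summer monsoon and long-term drift from dominating the correlations.

Pooling five soil groups could look like a source of confounding, since coarse soils transmit water faster than fine ones. To distort the depth comparison, however, the layers would have to represent different mixtures of soils, or large areas would have to respond at depth before they respond at the surface. Here both series cover the same grid cells, and ERA5-Land assigns each cell one texture throughout its profile and wets it from above. Texture changes the size of the delay while leaving its direction intact, so the province-wide average suits your regional question.

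When reporting, read a zero lag as a response faster than monthly data can resolve. Resample in blocks, such as whole years, to preserve the persistence of soil moisture. Because lags come in whole months, the deep interval may include both zero and one, and showing the full correlation curves will make the slower response at depth easier to see.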